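A yeast biochemist would naturally assume that membranes frozen in glycerol keep their activities. In fact, their proton pump weakens in storage, and can become undetectable if the cells were starved first. Other enzymes still give a signal, so the assay seems healthy. What remains after routine handling partly reflects durability, and can be a poor guide to what was originally there.

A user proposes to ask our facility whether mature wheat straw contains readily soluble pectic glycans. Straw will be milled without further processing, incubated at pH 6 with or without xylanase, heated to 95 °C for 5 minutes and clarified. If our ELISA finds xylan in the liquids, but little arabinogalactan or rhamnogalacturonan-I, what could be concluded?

This would be a claim of absence made after a temperature treatment, which can remove some constituents and spare others. The heat stop stands where frozen storage did, the pectic glycans where the pump did, and xylan offers the same false comfort as the surviving enzymes. The straw could be wrongly declared short of soluble pectin.

We could report only that little was detected after heating. In un-pretreated grasses, so brief a treatment can substantially deplete both signals, probably because the glycans drop out with linked proteins. No correction factor exists.

Whereas the yeast membranes are best assayed fresh, we ask for these liquids frozen and never heated. Put digests on ice for 5 minutes, spin cold for 15 minutes at 4,000 × g, pass through low-binding 0.2 µm filters, and snap-freeze. If you hope to use heat later, also send heated and unheated no-enzyme controls, so that we can compare them for each antibody group.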